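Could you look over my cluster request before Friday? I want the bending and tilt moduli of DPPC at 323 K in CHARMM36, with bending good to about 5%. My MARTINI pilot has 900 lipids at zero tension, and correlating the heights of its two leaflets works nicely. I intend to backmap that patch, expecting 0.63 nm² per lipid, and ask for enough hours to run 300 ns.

Please ask for twice the lipids. The leaflets lose their shared motion at qd ≈ 0.82 nm⁻¹ in CHARMM36, compared with about 1.1 in MARTINI, and the necessary count scales as 1/qd².

1. Count modes before building. Use L = √(Na/2), for N lipids of area a, and q = (2π/L)√(i² + j²) for integers i and j. Below 0.9qd, your patch offers only 0.37 and 0.53 nm⁻¹. No run length makes two points determine three parameters.
2. Build at least 1,800 lipids, which gives 0.26, 0.37, 0.53 and 0.59 nm⁻¹.
3. Request a microsecond with room to extend. The longest all-atom waves relax slowly, and 300 ns is unlikely to reach 5%.
4. Compute C = Re⟨h₊h₋*⟩ from the phosphorus surfaces' Fourier amplitudes. Fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], leaving both moduli and qd free.
5. Judge errors from equal-magnitude modes and different fit ranges. Expect κθ and qd to trade off.

This sizing rests on limited evidence, so recount with your fitted qd and enlarge if fewer than four magnitudes remain.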